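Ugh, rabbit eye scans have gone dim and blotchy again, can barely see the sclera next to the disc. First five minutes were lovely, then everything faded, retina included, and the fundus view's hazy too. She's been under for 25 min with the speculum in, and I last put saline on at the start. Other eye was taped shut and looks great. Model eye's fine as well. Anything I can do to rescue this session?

Her cornea has most likely dried out, and you can probably rescue it. Remove the speculum, flood with warm saline, and hold the lids closed for five minutes. Then rewet, wick away the excess, refocus and scan. A brighter image confirms it.

Keep adding drops every minute or two, or use clear gel under a rigid contact lens, which lasts much longer.

If it stays hazy, check that the pupil is still wide and the speculum isn't pressing, then look for corneal or lens clouding. Persistent clouding is unlikely to clear quickly, so switch to the taped eye if your protocol allows, wetting it from the start.

Before waking her, check the exposed cornea with fluorescein and apply lubricating ointment. Tell the vet if it stains.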